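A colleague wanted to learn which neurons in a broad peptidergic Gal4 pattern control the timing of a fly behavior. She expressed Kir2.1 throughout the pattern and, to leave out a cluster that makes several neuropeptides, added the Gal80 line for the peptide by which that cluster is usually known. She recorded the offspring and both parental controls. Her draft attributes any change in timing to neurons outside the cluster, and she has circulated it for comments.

Gal80 protects a cell only when there is enough of it for that cell's Gal4, and the promoter's name cannot guarantee this. CCAP-Gal80, for instance, leaves MIP-Gal4 partly active in the ecdysis neurons of abdominal neuromeres 1–4, where lines made from the co-expressed bursicon genes suppress it, judging by larval staining. She should cross Gal80 lines for each of her cluster's peptides to her own driver and UAS-mCD8-GFP, then stain at the scored stage. She should repeat the recordings with whichever leaves the cluster peptide-positive and GFP-negative while her targets retain GFP.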